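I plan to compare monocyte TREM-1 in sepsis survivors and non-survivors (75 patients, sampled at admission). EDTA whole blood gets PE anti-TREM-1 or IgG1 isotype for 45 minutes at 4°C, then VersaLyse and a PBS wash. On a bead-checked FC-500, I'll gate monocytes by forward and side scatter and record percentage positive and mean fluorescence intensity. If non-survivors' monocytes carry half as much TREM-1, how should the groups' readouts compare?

With antibody in excess and the detector in its linear range, specific PE fluorescence scales with the amount of surface TREM-1. Cold staining limits internalisation and shedding, and VersaLyse is gentle enough to preserve monocytes and their scatter.

One concern is that immature or degranulated neutrophils, which also carry TREM-1, can enter a scatter gate in sepsis. To erase a twofold difference, however, they would have to be numerous, brighter and concentrated in one group. As a rough example, 10% contamination by cells as bright as survivors' monocytes would move the ratio only from 0.50 to 0.55. CD14 would tighten the gate, but the difference should survive without it.

Autofluorescence and Fc receptor binding also add a background that does not halve with the receptor. The isotype allows an approximate correction. For illustration, if survivors read 50 against an isotype of 5, non-survivors would read about 27.5, giving corrected values of 45 and 22.5.

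Percentage positive behaves differently because it only counts cells above a threshold. Most monocytes express TREM-1, and a population well clear of the isotype can halve in brightness while remaining almost entirely positive.

Non-survivors should therefore show about half the isotype-subtracted mean fluorescence intensity of survivors, and somewhat more than half the raw value. Their percentage positive should be similar or modestly lower, falling substantially only if staining lies near the cutoff. Corrected intensity is the readout that reflects the twofold difference.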